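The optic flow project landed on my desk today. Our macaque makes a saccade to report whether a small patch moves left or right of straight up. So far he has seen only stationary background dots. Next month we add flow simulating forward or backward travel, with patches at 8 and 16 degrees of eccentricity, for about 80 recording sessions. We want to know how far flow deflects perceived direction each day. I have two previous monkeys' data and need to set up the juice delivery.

I should tie juice to a running estimate of his subjective vertical in each flow condition, with his general saccade preference separated out. Scoring against true vertical could train away the measured deflection within weeks. Making near-vertical trials random, free or dry wouldn't rescue it: his other misses would cluster on one side, and he would still gain by offsetting the flow.

My first job is confirming steady, unbiased performance with stationary dots. Those trials stay in every session to anchor this joint model:

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Patch direction is x, Φ is the cumulative normal, λ is lapse rate, and S_c is sensory noise. D is his preference across all conditions. P_c is the perceptual shift, pinned to zero for stationary dots.

The previous monkeys provide Gaussian priors on P_c, without forcing forward and backward flow to mirror each other. D gets a Gaussian around zero, and each S_c a gamma. Every evening I'll rebuild the priors by hierarchical regression on eccentricity. Their widths must cover predictive uncertainty, including daily fluctuations, which could be several degrees. Tight priors would bias the answer, and loose ones would make rewards jumpy.

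Mornings begin at the prior means. When he has seen each condition, the posterior updates every trial. Rightward saccades earn juice above P_c's posterior mean, and leftward ones below. Adding D would reward his habit, so I won't. I'll center directions on each boundary too.

This month I'll test whether estimates settle on known shifts within a session in simulated reward learners, including with priors two standard deviations off. During recording, I'll subtract time-independent predictions from closing estimates and regress on session number. Shrinkage would suggest compensation.

The approach has little animal validation, and a flat trend could still be wrong. It needs unbiased perception with stationary dots, one shared D, and a fit quicker than his learning. Learned compensation would look like perception, so this must run from his first day with flow.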